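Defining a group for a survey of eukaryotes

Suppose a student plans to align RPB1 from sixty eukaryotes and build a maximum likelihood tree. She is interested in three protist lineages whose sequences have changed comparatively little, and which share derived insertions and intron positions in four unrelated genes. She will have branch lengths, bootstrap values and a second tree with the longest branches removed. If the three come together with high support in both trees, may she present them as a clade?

She may. Short branches call for caution when a deep tree of one protein produces an unexpected group and nothing else vouches for it. In eukaryotic RPB1 trees, some of the slowest sequences can gather with strong likelihood and Bayesian support, and stay together after long branches are deleted. A group resting on that evidence alone should be reported as unresolved.

These three lineages, however, share derived insertions and intron positions in four other genes. Their relationship already has evidence that owes nothing to how quickly RPB1 evolves. The location of the markers matters, since an insertion within RPB1 could have travelled with a laterally transferred copy, whereas such a transfer would not account for markers in several unrelated genes. Slowness gives no reason to withdraw a group corroborated in this way.

The ordinary procedure therefore applies. The student should trim ambiguously aligned columns, select a substitution model, infer the tree and bootstrap it. If the three unite, she should present them as a clade, citing the markers alongside the support values.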